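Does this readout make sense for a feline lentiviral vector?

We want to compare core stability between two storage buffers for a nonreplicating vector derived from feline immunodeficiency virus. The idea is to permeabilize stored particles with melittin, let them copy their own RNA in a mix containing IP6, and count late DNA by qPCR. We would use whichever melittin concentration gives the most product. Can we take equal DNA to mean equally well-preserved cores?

Only if the reaction responds to core stability, and the highest yield won't tell you that.

With HIV-1 particles, melittin below roughly 2.5 µg/mL can support late DNA synthesis even when the capsid stabilizer IP6 is left out. Leftover membrane might shelter the core, or lightly opened particles might let nucleotides in while holding on to their packaged IP6, and neither account has the edge. I would watch for similar behavior in your vector, where it could make a fragile core look as good as a sound one.

Here is how to find out.

First, take fresh, purified vector, treated with nuclease and protease, and fix its concentration. About 50 nM capsid protein is a reasonable starting point.

Second, prepare six reactions: 1, 2.5 and 10 µg/mL melittin, each with 40 µM IP6 and with none. Keep buffer and nucleotides identical throughout. Also prepare one tube lacking melittin and one lacking dNTPs, so that you can see what permeabilization contributes and how much signal is plasmid or other background DNA.

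Third, incubate for 16 hours at 37°C and run your late-product qPCR.

Fourth, compare the two tubes at each dose. You want strong synthesis with IP6 and a clear fall without it. A low dose that does this is fine. If the low doses barely separate the tubes, try 10 µg/mL before anything else. That gives efficient, IP6-dependent synthesis in purified, envelope-protein-deficient HIV-1 at 50 nM capsid protein, although a feline virus could need a different dose or respond differently to IP6.

If no dose separates the tubes, hold off on using this as a stability assay. If one does, compare your storage buffers at that dose, with and without IP6 for each.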